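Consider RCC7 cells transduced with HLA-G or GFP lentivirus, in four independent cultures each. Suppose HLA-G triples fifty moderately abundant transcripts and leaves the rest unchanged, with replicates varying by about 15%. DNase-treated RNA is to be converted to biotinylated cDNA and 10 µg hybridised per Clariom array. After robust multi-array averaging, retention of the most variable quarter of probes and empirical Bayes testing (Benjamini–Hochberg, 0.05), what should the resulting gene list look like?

The detail to notice is that thousands of probe sets are being tested with only four arrays per group, after processing steps that can themselves alter the measurements. Whether artefacts could dominate the list depends on how large they are beside the signal.

A threefold change is 1.58 on the log2 scale, while 15% variation corresponds to a standard deviation of about 0.2. With four cultures per group, the standard error of the difference is about 0.14, giving a t statistic of roughly 11. Arrays tend to compress fold changes, but even a measured doubling would give about 7. Moderately abundant transcripts also lie comfortably between background and saturation.

Normalisation would mislead if much of the transcriptome shifted in one direction, because robust multi-array averaging forces the arrays to share an intensity distribution. Fifty transcripts among roughly twenty thousand genes barely disturb that distribution. Differences in probe affinity are common to both groups and cancel in the comparison, and cross-hybridisation might add only an occasional close relative of an induced gene.

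The variance filter will retain the fifty, since their separation between groups puts them among the most variable signals. Filtering this way can distort the empirical Bayes variance estimate and make the error rate less exact, but that affects borderline calls, and these effects are far from borderline. If about 5,000 probe sets remain, the Benjamini–Hochberg cutoff for fifty discoveries is near p = 0.0005, which they should readily pass.

The list should therefore contain all or nearly all fifty transcripts, upregulated by threefold or somewhat less, along with HLA-G itself if the probes recognise the transgene. Expect roughly zero to five false positives, mostly with small changes and near the bottom of the ranking. It will be a substantially faithful record of what HLA-G changed.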